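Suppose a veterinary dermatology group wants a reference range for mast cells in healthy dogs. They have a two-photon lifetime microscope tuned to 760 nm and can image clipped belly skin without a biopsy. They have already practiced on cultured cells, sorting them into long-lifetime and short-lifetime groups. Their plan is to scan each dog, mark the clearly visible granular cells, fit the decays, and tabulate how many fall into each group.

Think about what "clearly visible" selects. In unsensitized cultures, long-lifetime mast cells are the brighter kind, so you might expect them to be easy to find. In living human dermis the order turns over, and short-lifetime cells are between two and a half and three times brighter. If dogs are similar, marking the obvious cells builds a shortage of long-lifetime cells into the reference range.

That ratio comes from human forearms on one instrument, and its cause is unknown, so the vets must measure their own. They should run a generous pilot scan, include faint, round cells lying in collagen gaps, and compare the groups at the same depth.

Now comes the step that matters most. They let the dimmer group set both threshold and exposure. At constant, safe power, exposure equals pilot time multiplied by photons needed over photons collected. If dim cells supplied half of what a fit needs, the time doubles.

Finally, they revisit some fields with still longer scans and a lower threshold. If the long-lifetime share grows, they were still missing cells.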